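Density separation is meant to tell soil scientists how much carbon is bound to minerals. I read that rinsing the separating salt from the heavy fraction also carries off carbon, probably by dispersing particles and dissolving organic matter. Soils lose unequal amounts, which distorts comparisons.

Antibody purification of an HIV surface protein has a related flaw. It can retain molecules with unusually complete sugar coats, possibly because they fold better, so the coat seems fuller than it is overall. Both procedures discard something unlike what they keep.

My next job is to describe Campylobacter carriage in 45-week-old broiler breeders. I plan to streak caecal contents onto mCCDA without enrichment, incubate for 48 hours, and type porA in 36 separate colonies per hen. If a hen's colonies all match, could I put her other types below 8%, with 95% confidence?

My loop also keeps some material and leaves the rest. It captures discrete colonies as the antibody captures its favoured molecules, and the unpicked growth is my rinse water. If types differ in colony formation, which is plausible but unproven, a mixed hen will look uniform.

So the 8% applies only to pickable colonies. Matching picks often miss co-dominant types on that very plate, and can all come from a minority in the caecum. More picks won't cure this. I'll freeze some of each mixed sample, sweep the entire plate after picking, and deep-sequence porA amplicons from both. Any claim of dominance will rest on the direct reads.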